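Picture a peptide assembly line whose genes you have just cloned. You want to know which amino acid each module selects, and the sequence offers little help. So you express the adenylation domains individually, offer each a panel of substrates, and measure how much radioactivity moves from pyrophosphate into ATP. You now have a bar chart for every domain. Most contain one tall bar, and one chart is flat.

What does that flat chart actually tell you? It says that you saw no ATP being rebuilt from the adenylate. A healthy enzyme that hardly runs backwards would give you the same picture. We don't know how many domains behave this way, so find out about yours before you blame the preparation or your choice of substrates.

Offer the full panel again, with ATP and magnesium, and this time include 150 millimolar hydroxylamine at pH 8. It intercepts the adenylate, so going forwards is enough. Give ten micromolar enzyme sixteen hours at thirty degrees, add acidic ferric chloride, spin, and read the iron-hydroxamate colour at 540 nanometres. Take away each substrate's enzyme-free blank. Your candidate is the strongest one standing clearly above the tube without amino acid.

Then weigh the protein after loading, using a construct with its phosphopantetheinylated carrier attached. You expect it to gain the amino acid's mass less 18.01 daltons. Be stingy here, with about two equivalents of amino acid and ATP. Feed some domains generously and they attach several residues, hiding the very peak you came for.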